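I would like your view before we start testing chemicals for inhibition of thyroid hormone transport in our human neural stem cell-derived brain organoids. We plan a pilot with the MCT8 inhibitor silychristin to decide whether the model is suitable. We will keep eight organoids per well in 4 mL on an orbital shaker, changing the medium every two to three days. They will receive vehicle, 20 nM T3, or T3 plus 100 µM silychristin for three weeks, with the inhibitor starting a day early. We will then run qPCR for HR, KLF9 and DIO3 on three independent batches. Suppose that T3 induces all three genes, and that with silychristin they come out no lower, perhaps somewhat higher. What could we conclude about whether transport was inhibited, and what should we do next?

The tempting reading is that transport was not inhibited, but these genes report nuclear T3 action after three weeks, which need not track the rate of entry.

An unresponsive model is ruled out by the T3 induction. Too little inhibitor or too late a start is unlikely, since 100 µM is far above the submicromolar concentrations that inhibit MCT8 and you pretreat. Off-target effects are possible at that dose, although general toxicity would not readily explain preserved induction of all three genes.

Two explanations are harder to dismiss. First, 20 nM T3 is a generous dose, so residual entry, including through other transporters, could eventually fill the receptors despite MCT8 blockade.

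Second, eight organoids share 4 mL for two to three days, and T3 induces DIO3, whose product destroys T3. Uninhibited organoids might deplete their medium between feeds. Slowing uptake could spare that hormone, leaving more available at harvest and giving equal or higher expression. Successful inhibition could therefore produce your result, as could a model with little dependence on MCT8.

You could conclude that the organoids respond to T3, but neither that transport was inhibited nor that it was unaffected. I would not reject the model on that basis.

Next, I would follow T3 and its product 3,3'-T2 in the medium by LC-MS/MS over one feeding interval, with and without silychristin, sampling at about 0, 4, 24, 48 and 72 hours in your three batches. Include organoid-free wells to account for adsorption and decay, and check viability so that injury is not mistaken for inhibition.

I expect silychristin to slow both T3 loss and T2 formation, though with only moderate confidence. That would support reduced uptake, without excluding direct deiodinase inhibition, and give you a more promising screening endpoint than three-week qPCR.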